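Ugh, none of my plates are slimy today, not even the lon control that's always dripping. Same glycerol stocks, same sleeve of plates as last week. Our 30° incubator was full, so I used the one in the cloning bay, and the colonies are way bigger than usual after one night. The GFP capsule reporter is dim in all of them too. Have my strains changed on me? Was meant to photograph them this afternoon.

Your strains are almost certainly fine. The cloning bay incubator is probably at 37°C, where lon mutants make much less capsule. That would explain the big colonies, missing slime and dim reporter all at once.

Check it with a thermometer in a beaker of water on the shelf you used. Then restreak from the glycerols today, including the lon control, and find space at a verified 30°C. Allow 24 to 48 hours.

I'd postpone the photographs. Today's plates may turn slimy after a day or two at room temperature, but fresh ones will give you a fair comparison with last week. If the incubator really is at 30°C, or the control stays dry on the repeat, pour fresh plates before suspecting the stocks.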